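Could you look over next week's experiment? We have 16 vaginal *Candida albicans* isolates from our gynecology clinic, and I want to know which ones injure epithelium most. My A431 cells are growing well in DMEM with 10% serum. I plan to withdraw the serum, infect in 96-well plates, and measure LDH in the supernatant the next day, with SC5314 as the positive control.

Change the infection medium to serum-free, phenol red-free RPMI-1640. Damage requires hyphae, and most vaginal isolates filament poorly in serum-free DMEM. SC5314 filaments unusually readily, so your control could work while the isolates falsely appear harmless.

Serum-starve confluent cells overnight in RPMI, then use the infection medium for both the medium change and the yeast suspension. Add one yeast per 100 cells and measure LDH after 24 hours at 37°C in 5% CO₂. Pilot a few isolates first, checking for hyphae, healthy uninfected monolayers, and LDH reproducibly above background.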